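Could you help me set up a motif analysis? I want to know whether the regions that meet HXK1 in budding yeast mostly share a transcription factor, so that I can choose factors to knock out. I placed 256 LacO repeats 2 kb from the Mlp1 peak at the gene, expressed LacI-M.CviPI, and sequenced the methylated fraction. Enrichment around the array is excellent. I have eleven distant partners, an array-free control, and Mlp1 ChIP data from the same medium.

Broaden the partner list before choosing knockouts. At 2 kb from a pore attachment site, expect several-fold to over tenfold fewer distant contacts than at 6–9 kb, probably because the anchor holds the array nearly still. Local enrichment survives either way. Your eleven regions may be just the closest partners, so a motif they share could misrepresent the wider set.

1. Make a second insertion, which is the change that matters most. Use your ChIP data to find a position 7–9 kb from the HXK1 peak with no other Mlp1 peak closer. Avoid going much farther, where partners increasingly fall outside pore sites.
2. Keep the 256 repeats, and grow the old, new and array-free strains together. Induce weakly for about two hours, at the dose giving the greatest local methylation relative to the control.
3. Sequence the immunoprecipitated methylated DNA and quantify it by nucleosome-depleted region, since fixed bins dilute the signal. Accept log2 fold changes above 0.7 with adjusted P below 0.05, retaining sites beyond 30 kb or on other chromosomes.
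4. Label each list with its anchor distance, and see whether the original eleven rank highly in the new one. The suggested offset is not a measured optimum, so try another insertion if the outcome is ambiguous.
5. Check that partners are Mlp1-bound more often than nucleosome-depleted regions overall. Test pore dependence in an MLP1 MLP2 double deletion, looking for loss of distant signal with local signal retained. Verify key pairs by targeted 3C, because Hi-C usually misses them.
6. Search for motifs in the broad list, using nucleosome-depleted regions as background, and examine the close list separately.

Prioritize factors whose motifs are enriched across the broad list. A motif confined to the original eleven suggests a factor for that subset only.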